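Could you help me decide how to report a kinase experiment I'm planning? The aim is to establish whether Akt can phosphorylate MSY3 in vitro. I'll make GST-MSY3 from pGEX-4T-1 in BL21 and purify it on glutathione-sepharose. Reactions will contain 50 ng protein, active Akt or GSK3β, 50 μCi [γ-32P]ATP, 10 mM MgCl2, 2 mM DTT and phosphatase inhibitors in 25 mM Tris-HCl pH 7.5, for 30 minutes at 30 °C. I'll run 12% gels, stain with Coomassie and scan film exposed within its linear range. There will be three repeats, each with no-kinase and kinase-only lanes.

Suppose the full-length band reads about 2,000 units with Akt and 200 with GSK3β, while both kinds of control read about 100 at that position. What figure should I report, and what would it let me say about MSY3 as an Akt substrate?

The film responds to any 32P at that position in the gel, so I first ask what else could put it there. Akt preparations can label themselves, and a tagged kinase might run near GST-MSY3. But that would also appear in the kinase-only lane, which reads 100, as does the substrate without kinase. Neither self-labelling nor a copurifying bacterial kinase explains 2,000.

Next I imagine that MSY3 isn't a substrate at all. Could the tag, or a contaminant in the preparation, give the same band? It would have to accept most of the phosphate to change the conclusion. GST is generally a poor Akt substrate, and the pGEX-4T-1 linker lacks Akt's preferred RXRXXS/T motif. A contaminant would have to be both a good substrate and the same apparent size as the fusion. I think both are unlikely, particularly as MSY3 belongs to the Y-box family, whose conserved cold-shock domain contains an Akt site in YB-1. A GST-only lane would be a cheap confirmation.

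Then I consider the GSK3β comparison. Subtracting background leaves 1,900 against 100, or 19-fold, but that denominator is fragile: a shift of 50 units would move the ratio to about 13 or 38. GSK3β also often needs a priming phosphate, which bacterial protein lacks, and the two enzymes need not be equally active. I therefore wouldn't treat that ratio as a measure of specificity, although this takes nothing away from the Akt result.

I would report about 1,900 background-subtracted units with Akt, a raw signal 20 times the controls, alongside about 100 net units with GSK3β, giving the spread across the three repeats. That supports saying that Akt phosphorylates recombinant GST-MSY3 in vitro, while GSK3β gives little labelling under these conditions. It doesn't establish the site, the fraction of molecules modified, or whether this happens in cells.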